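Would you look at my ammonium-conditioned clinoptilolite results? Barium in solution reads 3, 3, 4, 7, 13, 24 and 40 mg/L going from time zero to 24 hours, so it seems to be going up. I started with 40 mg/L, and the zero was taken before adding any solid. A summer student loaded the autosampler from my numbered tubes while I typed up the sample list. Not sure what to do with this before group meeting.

The tubes were most likely run in the opposite order to your sample list. Read backwards, the series is 40, 24, 13, 7, 4, 3 and 3 mg/L, a normal uptake curve levelling off at about 93% removal. Your zero never touched the zeolite, so it should read 40 whatever the solid does.

1. Compare the rack positions and tube numbers with your list. If the rack has been cleared, ask the student which end they started from. Either the list or the loading could have been reversed.
2. Rerun the zero and 24 hour tubes with a check standard. Readings of about 40 and 3, respectively, confirm the reversal. You can then correct the assignments, keeping the original file and a note of the change.
3. If the zero still reads 3, measure your starting solution. A result of 40 points to the tube numbering, while 3 points to a preparation problem. In either case, repeat the series with the times written on the tubes.

If you can't check before group meeting, show the reversed curve marked "sample order apparently reversed, confirmation pending", and hold off on quoting a rate constant. For future runs, give whoever loads the rack a printed position map and put a blank off-centre in the series, so a reversal is obvious.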